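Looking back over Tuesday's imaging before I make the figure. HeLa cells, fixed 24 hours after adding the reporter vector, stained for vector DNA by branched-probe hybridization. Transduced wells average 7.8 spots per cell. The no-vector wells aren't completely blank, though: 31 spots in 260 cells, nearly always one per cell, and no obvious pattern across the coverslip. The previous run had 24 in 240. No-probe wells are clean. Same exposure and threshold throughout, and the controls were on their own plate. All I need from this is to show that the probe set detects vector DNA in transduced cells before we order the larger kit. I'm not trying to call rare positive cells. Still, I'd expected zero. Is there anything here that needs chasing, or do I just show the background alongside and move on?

Show the background alongside and move on. Your no-vector wells average 0.12 spots per cell, against 0.10 last time, and the transduced wells are about 65 times higher. That comfortably shows that the probe set detects vector.

Occasional single spots are normal with branched probes, because one nonspecifically bound probe assembly can be amplified into a visible dot. Clean no-probe wells and a low, reproducible, scattered background fit that well.

For the figure, use identical display settings for all three conditions, plot spots per cell with the cell numbers, and report the background without subtracting it. Go ahead and order the larger kit, and keep a no-vector well in each run so you can check the new lot against this baseline.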